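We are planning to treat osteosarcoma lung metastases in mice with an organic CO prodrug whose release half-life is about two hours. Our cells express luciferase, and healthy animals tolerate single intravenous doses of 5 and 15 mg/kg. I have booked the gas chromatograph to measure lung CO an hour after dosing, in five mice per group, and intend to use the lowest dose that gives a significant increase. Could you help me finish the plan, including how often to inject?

Make slower metastatic growth, measured against the CO-depleted product, your criterion for advancing a dose. Lungs hold around 8–9 pmol/mg of CO naturally, and a working dose may barely change that total. Using n = 16×(SD/difference)², an extra 1 pmol/mg against an SD of 1.5 needs about 36 mice per group. With five, you could reject both doses even if both work.

First, extend your tolerability check to repeated injections and record carboxyhemoglobin. It follows dose only loosely and predicts efficacy poorly, so do not set a minimum for it.

Next, randomize tumor-bearing mice, initially about six per arm, to 5 mg/kg three times weekly or 15 mg/kg once weekly, with a matched depleted-product arm for each. The equal weekly totals isolate the schedule, and the controls isolate the CO. There is only weak evidence favoring divided doses, so run all arms together. Add a lower dose and its control if you can, since 5 mg/kg is just a starting point.

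Before treatment begins, write down the smallest slowing you would care about. Then image weekly for two to four weeks and fit log(signal) = a + b×day + c×treatment + d×day×treatment, using generalized estimating equations with mouse as the cluster. With natural logs, a d of −0.04 per day means that the fold increase over three weeks is a little under half that of controls. Take forward the lowest tolerated dose that meets your threshold and has its whole 95% interval for d below zero.

Finally, confirm the burden in lung sections and stain for a downstream marker such as nuclear SP1. A fall would be supportive, although this marker has not been validated for picking doses.

You can still use your instrument booking to describe lung CO. It earns a role in dose selection only once you know that it follows response in your model.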